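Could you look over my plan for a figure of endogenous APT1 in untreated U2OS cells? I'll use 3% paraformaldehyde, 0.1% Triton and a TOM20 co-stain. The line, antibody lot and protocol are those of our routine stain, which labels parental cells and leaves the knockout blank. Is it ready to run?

Antibody staining in fixed cells always raises the question of access, because a buried site reads as missing protein. Even a purified dimer can fail to bind a true partner, probably because its subunits enclose the site.

Endogenous APT1 can be invisible after Triton, probably for a related reason, and then appear mainly mitochondrial after retrieval in 5% SDS at pH 9.0 for 30 minutes and 95°C for 5. That varies between labs, so each should check with depleted cells.

Your blank knockout is that check, and shows that the antibody reaches APT1 under these conditions. Skip retrieval and run the plan as written. Report the pattern you get, even if it differs from the apparently tag-driven Golgi pattern of fluorescent fusions.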